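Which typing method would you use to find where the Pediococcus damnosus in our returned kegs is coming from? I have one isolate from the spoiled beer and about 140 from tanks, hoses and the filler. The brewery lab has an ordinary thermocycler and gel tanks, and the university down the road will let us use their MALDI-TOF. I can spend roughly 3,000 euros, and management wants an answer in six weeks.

I'd screen by RAPD PCR in your own lab, then confirm the closest matches by whole genome sequencing. MALDI-TOF is useful for species identification but isn't dependable for strain matching.

1. In week one, identify everything by MALDI-TOF with formic acid extraction and keep the P. damnosus. Subculture immediately, since growth can take five to seven days on anaerobic MRS or NBB at 22 to 25 °C. Culture more returned kegs too, as several strains may be involved.
2. In week two, try several primers on a dozen isolates, including an unrelated P. damnosus, and keep the two or three that discriminate best. If duplicate extracts give inconsistent patterns, switch to rep-PCR.
3. In week three, fingerprint the rest using equal DNA amounts, with the beer isolate in every run.
4. In weeks four and five, sequence the beer isolate, about ten matches and two nonmatches. Book this now, allowing roughly 1,500 euros, plus 800 for screening.
5. In week six, map isolates within a few SNPs of the beer strain onto your process flow.

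The earliest matching site is your best suspect, although shared hoses and repitched yeast can spread a strain, so sample the yeast and washed kegs too. If MALDI-TOF leaves fewer than about 20 isolates, skip RAPD and sequence them all.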